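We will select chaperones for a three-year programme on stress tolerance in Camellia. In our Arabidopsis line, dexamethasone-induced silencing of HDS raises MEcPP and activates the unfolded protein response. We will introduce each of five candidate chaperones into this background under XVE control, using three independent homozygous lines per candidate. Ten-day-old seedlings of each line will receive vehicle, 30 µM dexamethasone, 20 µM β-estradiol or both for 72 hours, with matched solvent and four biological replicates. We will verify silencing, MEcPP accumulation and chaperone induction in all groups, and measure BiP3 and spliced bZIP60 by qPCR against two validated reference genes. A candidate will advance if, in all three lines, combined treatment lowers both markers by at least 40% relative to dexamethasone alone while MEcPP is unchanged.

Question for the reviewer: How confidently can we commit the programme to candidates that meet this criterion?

The deciding comparison adds two things at once, a chaperone and 72 hours of 20 µM β-estradiol. XVE induction generally levels off at a few micromolar, so the excess probably buys little additional chaperone, while any direct effects of the steroid on membranes, metabolism or stress signalling can keep growing. If estradiol or activated XVE dampens the unfolded protein response, an ineffective candidate could pass.

Several other explanations are well covered. Three independent lines make an insertion effect unlikely, matched solvent deals with the vehicle, and verified silencing with unchanged MEcPP excludes estradiol simply weakening the trigger. However, all three lines receive the same inducer, so an artefact would replicate as faithfully as a rescue. The estradiol-only group cannot settle this, because it also expresses the chaperone and has little activated response to suppress. Nor are the markers independent confirmation, since spliced bZIP60 drives BiP3.

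The duration matters as well. Splicing of bZIP60 can peak and subside while stress continues, so a low value at 72 hours could reflect relief, an earlier peak or failing tissue. Stable reference genes argue against wholesale collapse, but do not establish recovery. Stronger suppression is also not necessarily better. The response is protective, and a chaperone that restrains its sensors could lower both markers while leaving the plant no more tolerant.

I would therefore be fairly confident that a passing result is repeatable, but have low confidence that it identifies a chaperone worth three years in Camellia. If some well-induced candidates failed while others passed, a shared inducer effect would be less likely, but the design should not depend on that outcome.

I recommend running the screen as a shortlist, with empty-vector XVE lines in the same silencing background receiving all four treatments, and requiring the 40% reduction beyond any seen in those controls. Commit the programme only to shortlisted candidates that also improve growth or survival over those controls under the stress you intend to address in Camellia.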